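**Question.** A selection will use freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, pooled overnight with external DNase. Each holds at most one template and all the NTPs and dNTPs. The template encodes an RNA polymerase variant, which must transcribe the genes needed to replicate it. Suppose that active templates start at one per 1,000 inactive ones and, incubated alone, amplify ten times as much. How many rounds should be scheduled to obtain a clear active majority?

**Model answer.** Predicting a pool from separate behaviour assumes that each compartment keeps what it makes. Whatever escapes can give a signal where its source is absent, as when radioactive metal from dying tracked cells collects in bone and mimics their arrival. Likewise, when replication depends on a nucleotide made inside these liposomes, inactive neighbours amplify too, probably through leakage.

That requires a limiting product small enough to get out. Here every liposome already has its nucleotides, and the advantage lies in a polymerase and the RNA and proteins made through it, which an intact bilayer retains. The standard membrane and calculation therefore apply.

Each round multiplies the ratio by about ten, giving 1:100, 1:10, 1:1 and 10:1. Schedule four rounds, for roughly 90% active templates.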